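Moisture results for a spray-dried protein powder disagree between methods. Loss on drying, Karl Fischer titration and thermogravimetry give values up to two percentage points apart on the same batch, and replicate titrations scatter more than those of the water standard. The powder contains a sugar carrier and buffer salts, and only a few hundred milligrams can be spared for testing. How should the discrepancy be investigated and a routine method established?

The likeliest explanation is moisture uptake during handling, compounded by the methods measuring different things. Scatter beyond that of the standard points to sample handling or extraction. I would aim for coulometric Karl Fischer as the routine method and investigate in this order, using about 250 mg.

1. Control exposure first. Mix the powder and dispense 10 to 20 mg portions into dried septum vials under dry nitrogen, with three empty vials as blanks. Leave one portion open on the balance for five minutes, since a rising mass quickly reveals uptake.

2. Check extraction, because protein dissolves poorly in methanol. Add a weighed 1 to 2 mL of dry methanol to three vials and titrate aliquots after 30 minutes and two hours. Repeat with 1:1 methanol and formamide. Higher results with time or formamide indicate incomplete extraction.

3. Review the buffer. Carbonate and borate read high, as do thiol additives, while strong buffering can shift the cell pH. Look for dragging endpoints, and confirm 97 to 103% recovery of water standard added after the sample.

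4. Run thermogravimetry on duplicate 5 mg portions at 5 °C/min under nitrogen, then hold a fresh portion below the decomposition onset. Browning without a plateau suggests Maillard chemistry or decomposition, which inflates the result. Pierce sealed pans just before running, since the purge removes water before recording starts.

5. Drop loss on drying at this scale. Two percentage points on 50 mg is only 1 mg, and sugar glasses and salt hydrates can retain water under mild drying.

Adopt the shortest extraction that reaches a plateau, then run three preparations on each of two days. A standard deviation within 0.2 percentage points and agreement with the thermogravimetric plateau within about 0.5 are reasonable targets. Include blanks and a standard in every routine run.

If interference or poor extraction persists, use a Karl Fischer oven, typically at 100 to 120 °C. Confirm the temperature with a ramp, especially with reducing sugars, because browning itself generates water.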